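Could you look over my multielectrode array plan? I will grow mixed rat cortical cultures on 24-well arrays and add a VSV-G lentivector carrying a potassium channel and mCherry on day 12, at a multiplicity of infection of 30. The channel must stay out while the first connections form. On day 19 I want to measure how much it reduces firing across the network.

Your vector goes onto established neurons, yet the electrodes will also hear every neuron it misses, weakening your apparent effect. Hyaluronidase raises the fraction transduced, probably by clearing matrix from around the cells.

Prepare bovine testicular hyaluronidase (Type I-S) fresh. Give sister wells your usual vector dose together with 0, 10 or 30 U/mL, and leave it on for at least two days. Under your conditions, 30 U/mL should add about 20 percentage points. These doses alone cause no detectable extra death, but higher ones can kill.

Score death three days after addition. At seven days, count surviving and mCherry-positive neurons and record firing. Run the same doses with an mCherry-only vector, so that you can separate an enzyme effect from better channel delivery.

Is this certain to work? No. The transduction gain holds for cultures like yours, but whether their physiology is preserved remains unknown. Take the lowest dose that usefully improves coverage, and drop the enzyme if it adds nothing, loses neurons or changes firing in the mCherry-only wells.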